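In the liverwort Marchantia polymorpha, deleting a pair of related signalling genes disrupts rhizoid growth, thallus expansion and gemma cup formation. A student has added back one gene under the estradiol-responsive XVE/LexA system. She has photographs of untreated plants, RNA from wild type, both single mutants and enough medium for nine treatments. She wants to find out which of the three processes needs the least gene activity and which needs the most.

Question 1. Most people would first try tenfold dilutions from 1 nM upward. Why might that fail, and what should she pour?

Answer. XVE can be sensitive enough for every transition to occur below 1 nM, with a mere doubling between states. All three processes would then seem to return together. She should pour 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM β-estradiol, plus 1 µM, with equal solvent. This range comes from limited experience in moss and may not transfer to liverwort. Her first run is therefore a calibration, to be recentred in twofold steps wherever the plants change.

Question 2. How should she get from these plates to a ranking?

Answer. She should raise uniform starting material, using low estradiol if the mutant needs it, and distribute it across the doses. Solvent-only plants must regain the null phenotype, which checks for carryover, and wild type must be unaffected by each treatment. She then scores rhizoids and thallus growth early, and cups once wild type has made them, keeping the doses constant. The lowest dose restoring each process gives its rank. Phenotype decides because RT-qPCR may not distinguish low doses that produce plainly different plants. The result is only an order, since twice the dose need not mean twice the activity. The single mutants provide a check, as the most demanding process should generally suffer first when one gene is lost.

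Question 3. Suppose cups are still absent at 5 nM. Has rescue failed?

Answer. She cannot say until she examines 1 µM, which some lines need for full induction. If it adds expression or rescue, she should titrate between 1 nM and 1 µM. She should also calculate the fraction restored, which is transgene transcript abundance divided by the sum of both native transcripts in wild type. Expression may level off below that total, or overshoot so far that it blocks development. Poor growth alone cannot tell her which has happened.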